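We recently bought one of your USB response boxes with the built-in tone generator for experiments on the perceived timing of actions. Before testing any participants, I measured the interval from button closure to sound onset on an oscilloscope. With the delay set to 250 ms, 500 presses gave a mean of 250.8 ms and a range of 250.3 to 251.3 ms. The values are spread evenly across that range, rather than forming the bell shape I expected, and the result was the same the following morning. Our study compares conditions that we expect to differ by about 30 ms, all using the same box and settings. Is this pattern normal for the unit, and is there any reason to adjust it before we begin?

Yes, that pattern is normal for a USB device, and there is no reason to adjust it. A flat spread exactly 1 ms wide is what you get when something checks the button once per millisecond. Presses fall at random within that cycle, so every waiting time is equally likely. A bell shape would arise from several independent sources of jitter adding together.

Your range corresponds to a standard deviation of about 0.3 ms, whereas people's timing judgments typically vary by tens of milliseconds from trial to trial. The extra 0.8 ms in the mean is common to all conditions, so it cancels out of your 30 ms comparison.

Keep the setting at 250 ms, report the measured mean and range in your methods, and go ahead with testing.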